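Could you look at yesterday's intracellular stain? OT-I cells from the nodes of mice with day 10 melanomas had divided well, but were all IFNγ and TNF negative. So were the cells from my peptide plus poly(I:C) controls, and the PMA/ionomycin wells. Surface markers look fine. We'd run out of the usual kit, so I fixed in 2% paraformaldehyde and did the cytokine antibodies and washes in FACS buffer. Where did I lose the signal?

You almost certainly lost it at permeabilization. Paraformaldehyde fixes the cells, but FACS buffer doesn't let antibodies inside, which explains why even PMA/ionomycin was blank while surface staining worked.

If you have fixed cells left at 4°C, try restaining them today. Incubate for 15 minutes in FACS buffer with 0.1 to 0.5% saponin, stain for 30 minutes in that buffer, and wash twice in it before returning to plain FACS buffer. Saponin's effect is reversible, so it must stay in throughout.

Try a PMA/ionomycin well first, alongside unstimulated cells. If it's still negative, check that brefeldin A went in during stimulation, since secreted cytokine can't be recovered. You'd then need fresh cells, stimulated for four to five hours with it present. Yesterday's negatives say nothing yet about function in the tumor group.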